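A cell given an extra gene for the clock repressor CRY1 can contain less CRY1 than before, possibly through feedback, while repressing its targets more strongly. Screening for extra protein throws such working clones away.

Drug-site mapping often requires excess drug to prevent labelling by a light-activated analogue. Real sites can fail, perhaps because the analogue binds more tightly. In each case, a compulsory sign of success is missing from some successes.

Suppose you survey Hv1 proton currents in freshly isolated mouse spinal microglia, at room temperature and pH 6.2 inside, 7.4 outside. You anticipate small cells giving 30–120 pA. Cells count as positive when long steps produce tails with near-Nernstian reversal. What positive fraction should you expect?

Probably too low a fraction. Reversal is your compulsory sign, and weak cells correspond to the discarded clones and sites. In tumor monocytic suppressor cells, currents this small make reversal unreliable because leak dominates the tails, and long steps seem poorly tolerated. Check whether microglia behave likewise:

1. Use two-second ramps from −60 to +150 mV, with no reversal requirement.
2. Fit each sweep's leak from −60 to −30 mV, confirm linearity, subtract it, and read near +145 mV.
3. Lower bath pH to 6.4 and back. Proton current should shrink and recover.
4. Apply the Hv1 inhibitor ClGBI last, at 200 µM.
5. Count stable cells showing both responses as positive, including any that fail the tail test.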